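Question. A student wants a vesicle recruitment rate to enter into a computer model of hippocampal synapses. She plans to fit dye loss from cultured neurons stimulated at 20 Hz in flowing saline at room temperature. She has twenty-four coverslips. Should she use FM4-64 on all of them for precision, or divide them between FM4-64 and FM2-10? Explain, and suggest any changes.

Model answer. The plan equates the amount of a label with the amount of something still in its original state. When a label can survive the event being measured, it overstates what remains. Immunology offers a related error, in which natural killer cells retain a marker picked up from T cells and are consequently counted as the wrong cell type.

Here the misclassified objects are vesicles that have fused but been retrieved with dye aboard. FM4-64 dissociates slowly, and perfusion carries off only the dissolved portion. The observed rate is roughly the true rate multiplied by the fraction of dye lost per fusion, so her model could inherit a precise but low value.

She should divide the coverslips, because destaining follows exocytosis only if dye escapes before retrieval, and a second dye tests this. She should also perfuse a β-cyclodextrin scavenger, such as 1 mM Captisol, during baseline and trains as well as the wash. The effect is not consistent across laboratories, so she needs three groups: FM4-64 alone, FM4-64 with scavenger, and FM2-10 with scavenger. FM2-10 dissociates about thirty times faster. If the last two groups agree, she can use their rate. If FM2-10 destains faster, she must first improve clearance.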